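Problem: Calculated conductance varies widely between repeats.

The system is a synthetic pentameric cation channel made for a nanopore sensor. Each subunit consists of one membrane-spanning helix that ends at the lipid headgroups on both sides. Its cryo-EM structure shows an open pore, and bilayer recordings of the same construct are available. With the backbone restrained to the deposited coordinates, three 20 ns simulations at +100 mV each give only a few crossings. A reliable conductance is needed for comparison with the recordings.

First consider whether the restraint target is suitable. Deposited coordinates can mislead when a channel has a compact extracellular domain whose narrow side entrances starve the pore. Such channels need about a microsecond of free relaxation before being restrained. Here, the helices end at the headgroups, and both mouths face bulk solution. There is no extracellular domain to relax, so keep the deposited coordinates.

The likely cause of the scatter is too few events. For N independent crossings, the relative counting error is about 1/√N, so four crossings leave roughly 50% uncertainty and a hundred leave 10%.

1. Match the salt concentration and temperature to the recordings, since both affect conductance.
2. Restrain the backbone to the deposited structure at 5 kcal/mol/Å² to prevent collapse or distortion under voltage.
3. Equilibrate lipids, water and ions for about 50 ns at zero voltage. Confirm that the box dimensions are stable and the pore is hydrated.
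4. Fix the box height Lz and apply E = V/Lz for 0, ±100 and ±250 mV. In a 10 nm box, 100 mV requires 0.01 V/nm.
5. Run at least three independent 150 ns replicates per voltage, and extend any condition where crossings remain scarce.
6. Count complete crossings with their direction and ionic charge, taking care to exclude jumps across the periodic boundary.
7. Divide net charge by elapsed time. One elementary charge per nanosecond is about 160 pA. The current at 0 mV should be zero within error.
8. Fit current against voltage separately for positive and negative potentials, and estimate uncertainty from the replicates. A slope of 1 pA/mV equals 1,000 pS.
9. Compare both slopes and their ratio with the bilayer data.

The comparison is direct because the same construct was simulated and recorded. If a discrepancy survives adequate sampling, examine protonation states and ion parameters.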